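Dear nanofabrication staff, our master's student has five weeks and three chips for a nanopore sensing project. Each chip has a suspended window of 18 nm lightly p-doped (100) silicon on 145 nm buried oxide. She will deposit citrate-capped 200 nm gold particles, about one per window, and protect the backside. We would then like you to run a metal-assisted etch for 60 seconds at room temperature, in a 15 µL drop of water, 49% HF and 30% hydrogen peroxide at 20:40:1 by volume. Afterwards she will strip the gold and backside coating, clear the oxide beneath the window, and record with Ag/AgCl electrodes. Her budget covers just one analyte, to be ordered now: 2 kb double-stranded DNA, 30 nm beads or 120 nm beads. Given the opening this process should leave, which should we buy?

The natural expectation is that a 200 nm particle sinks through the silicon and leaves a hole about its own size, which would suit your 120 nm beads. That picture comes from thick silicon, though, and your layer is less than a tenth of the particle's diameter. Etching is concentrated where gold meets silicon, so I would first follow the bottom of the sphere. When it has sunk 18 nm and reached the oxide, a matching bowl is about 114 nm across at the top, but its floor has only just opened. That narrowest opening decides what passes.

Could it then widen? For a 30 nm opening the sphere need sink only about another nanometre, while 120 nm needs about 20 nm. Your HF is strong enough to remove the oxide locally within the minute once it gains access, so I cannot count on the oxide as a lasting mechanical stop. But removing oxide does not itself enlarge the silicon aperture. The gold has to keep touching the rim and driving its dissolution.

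Nothing guarantees that it will do so evenly. Once the floor has opened, the remaining silicon lies around the particle, and faster etching on one side could draw it sideways. Geometry therefore allows a stalled pore, a widening hole or a track, and it cannot tell me which you will get.

That has been learned only by etching such films. In your bath, which holds about 0.16 M peroxide, particles this large travel along the surface and cut slits under 10 nm wide and up to micrometres long. With peroxide near 20 mM and the HF still concentrated, they detach and leave round pores of about 4 to 5 nm. Neither opening passes your beads. DNA, about 2 nm wide, fits both, but would block very little of a long slit's current.

Buy the 2 kb DNA, and have us change the water, HF and peroxide to 160:320:1 by volume, keeping the 60 seconds. The evidence for that recipe is narrow, so we should etch an offcut, or just the first chip, and survey several micrometres around each site by SEM. If slits appear, we will halve the peroxide at the same HF concentration before etching the rest.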